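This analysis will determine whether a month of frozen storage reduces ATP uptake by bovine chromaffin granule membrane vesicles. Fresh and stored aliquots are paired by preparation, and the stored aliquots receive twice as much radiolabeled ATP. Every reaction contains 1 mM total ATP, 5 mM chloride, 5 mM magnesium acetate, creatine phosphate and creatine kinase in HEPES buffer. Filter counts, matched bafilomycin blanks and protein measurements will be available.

Chloride needs retuning when total ATP changes, because its optimum rises with ATP, and overshooting suppresses uptake despite a largely preserved membrane potential. Here only the specific activity changes. Total ATP remains at 1 mM, for which 5 mM chloride is suitable, and no inhibitory sulfate, phosphate or phosphoenolpyruvate is added.

We will therefore compare the aliquots directly. We will subtract each blank, divide by the appropriate specific activity and protein mass, and calculate stored-to-fresh ratios within preparations. We will report their geometric mean with a 95% confidence interval.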